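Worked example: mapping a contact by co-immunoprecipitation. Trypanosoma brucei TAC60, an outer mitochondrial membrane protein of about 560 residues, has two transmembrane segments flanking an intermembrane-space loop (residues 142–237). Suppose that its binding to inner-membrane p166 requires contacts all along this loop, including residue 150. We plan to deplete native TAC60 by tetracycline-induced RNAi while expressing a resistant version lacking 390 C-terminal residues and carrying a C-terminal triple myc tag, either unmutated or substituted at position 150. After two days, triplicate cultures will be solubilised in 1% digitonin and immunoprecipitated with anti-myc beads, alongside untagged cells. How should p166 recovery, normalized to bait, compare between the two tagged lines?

Start with how much of TAC60 your construct retains. Removing 390 residues from about 560 leaves residues 1 to roughly 170. The loop runs from 142 to 237, so you keep only about 29 of its 96 residues and lose the other 67, along with the second transmembrane segment. Position 150 is still present, but binding requires contacts all along the loop, and about 70% of it is missing from both baits. The tag also now follows the loop remnant, and targeting or topology may be disturbed.

Could residual native TAC60 rescue the pull-down? Two days allows roughly four to five doublings, leaving several per cent of the original protein by dilution alone, plus whatever escapes RNAi. If the truncated bait associates with that remainder in digitonin, it might bring down a little p166 indirectly. That signal would depend on the native loop, however, and would not report direct binding at your substituted residue. Normalising to bait corrects for expression and capture, but cannot restore a missing interface.

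You should expect p166 recovery to be at or near the untagged background in both tagged lines, with no meaningful difference between them. This would look as though the substitution had no effect, even though residue 150 is required. Rebuild the pair in full-length TAC60, or keep the whole loop and second transmembrane segment by ending around residue 280, a deletion of about 280. Confirm that the unmutated version localises correctly and recovers p166. The substitution should then reduce recovery if it disrupts that contact.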